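Oiling the rim of a tiny hole is meant to help an artificial membrane seal across it for electrical recording. A pretreatment containing silicone oil serves pure lipid well, but a lipid-polymer blend can leak with it, possibly because leftover oil disturbs the seal. The polymer then gets the blame.

Neuroscientists meet something similar when seeking a doughnut-shaped pattern in the activity of navigation cells. Keeping the busiest moments favours real recordings, while sampling at random favours simple simulations. In both fields, a choice applied equally to everything suits one contender better.

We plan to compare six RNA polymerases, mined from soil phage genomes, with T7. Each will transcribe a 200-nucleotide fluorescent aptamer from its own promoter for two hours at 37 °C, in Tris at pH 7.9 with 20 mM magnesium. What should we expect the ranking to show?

Enzymes from different phages will share a recipe developed for one of them, so each score will mix ability with distance from preferred conditions. The buffer corresponds to the oil or the sampling rule, and T7 is the contender it suits. Expect T7 to be flattered and any candidate with a different optimum to look weaker than it is.

The analogies cannot say where that optimum lies. It is a particular fact that some mined phage polymerases peak sharply near pH 6.5, and T7 buffer can understate them two- to sixfold. How common this is remains unknown. Before ranking, run every enzyme in 40 mM MES at pH 6.5 and HEPES at pH 7.5, since stopping at 7.0 can miss most of the gain. Dilute the products into one neutral dye buffer, and divide each candidate's best blank-subtracted signal by T7's best.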